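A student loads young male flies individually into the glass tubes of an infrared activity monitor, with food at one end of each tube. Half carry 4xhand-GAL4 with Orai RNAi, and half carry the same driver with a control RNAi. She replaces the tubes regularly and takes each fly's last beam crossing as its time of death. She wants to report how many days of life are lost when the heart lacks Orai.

**1. Can the whole gap in survival be assigned to the heart?**

No. This knockdown also blisters and tears wings, probably because hand is active in the wing hearts, which pump hemolymph through them. A fly stuck to food or glass stops crossing the beam just as a fly with heart failure does. Controls have healthy wings, so subtracting them leaves this hazard in the answer.

**2. How should she prepare the next run?**

On the day the adults emerge, she should snip both wings near the hinge under brief CO₂. Every fly gets identical treatment, including controls and knockdowns that look normal. She loads them after recovery, counts age from emergence, and calculates the control Kaplan–Meier median minus the knockdown median in at least three independent cohorts.

**3. How can she check her estimate?**

She should repeat the knockdown with tinC-GAL4, which leaves wings healthy, and look for a similar deficit. In vials, keeping the wings can exaggerate the loss roughly 2.5-fold. That figure is tentative and may differ in tubes, so she should monitor unclipped groups too.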